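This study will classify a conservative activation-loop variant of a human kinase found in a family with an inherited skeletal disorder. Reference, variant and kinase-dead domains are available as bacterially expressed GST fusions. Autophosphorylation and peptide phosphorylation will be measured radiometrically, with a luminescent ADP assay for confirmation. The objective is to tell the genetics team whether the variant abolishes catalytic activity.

The primary comparison will span GST, MBP and tag-removed proteins prepared in parallel, because a tag can selectively mask or exaggerate a variant's defect. Switching detection chemistry cannot reveal this. Using equimolar enzyme and linear rates, we will compute (variant − dead)/(reference − dead) per format. Uniformly near-zero values will indicate loss of activity in vitro, and uniformly retained activity will indicate tolerance. Discrepancies exceeding variation among independent preparations will be reported as construct-dependent. Support for this precaution is limited, so neither tag will be presumed correct.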